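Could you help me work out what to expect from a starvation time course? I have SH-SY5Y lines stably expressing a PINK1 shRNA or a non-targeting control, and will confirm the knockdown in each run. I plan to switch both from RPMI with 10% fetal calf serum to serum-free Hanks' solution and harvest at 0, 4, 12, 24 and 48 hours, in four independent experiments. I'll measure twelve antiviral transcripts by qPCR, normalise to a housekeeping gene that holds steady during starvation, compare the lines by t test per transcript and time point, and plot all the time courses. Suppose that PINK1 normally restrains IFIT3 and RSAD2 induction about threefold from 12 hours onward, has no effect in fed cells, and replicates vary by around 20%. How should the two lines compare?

I'll follow these transcripts from the cell to the plot. They are made in starving cells, and their abundance reflects both synthesis and decay, so PINK1 could act on either and give the same curves. Total RNA will fall during starvation, but the stable housekeeping gene corrects for that, along with shared losses in extraction and reverse transcription.

What gets left behind is the RNA in cells that detach and go out with the medium. That could be substantial by 48 hours in Hanks', especially if the knockdown cells are more fragile. However, losing cells removes target and reference together. To erase a threefold difference, the lost cells would have to carry most of the induced message, and mainly in one line. That seems unlikely at 12 hours, though I'd note attachment at each harvest and remember that the last point describes survivors.

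At the final step, I wonder whether sixty t tests could manufacture an effect. If nothing differed, about three would pass p < 0.05 by chance. But threefold is about 1.6 cycles, while 20% variation is roughly 0.3 cycles, giving a standard error for the difference of about 0.2 with four experiments. That makes t roughly 8 and p roughly 0.0002, below even a Bonferroni threshold of 0.0008. An individual point might miss that cutoff, but chance would hardly produce the same large gap at three successive times, and plotting everything makes isolated blips obvious.

So I expect the lines to overlap at 0 hours, with little or no separation at 4 hours, and the knockdown to show about threefold more IFIT3 and RSAD2 than the control at 12, 24 and 48 hours. Transcripts that PINK1 doesn't regulate should track together, apart from an occasional marginal hit. Your design should show this clearly.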